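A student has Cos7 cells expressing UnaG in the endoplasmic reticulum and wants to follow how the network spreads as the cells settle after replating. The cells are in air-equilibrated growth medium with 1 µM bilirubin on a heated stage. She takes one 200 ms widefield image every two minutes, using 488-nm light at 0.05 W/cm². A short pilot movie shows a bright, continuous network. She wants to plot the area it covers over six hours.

**Question 1. When does live UnaG imaging need a special buffer?**

It needs one for single-molecule localization under intense 488-nm light, around 300 W/cm². UnaG goes dark when its bilirubin is photo-oxidized, and at that intensity in air, events are so brief that many are too dim to detect. Prolonged exposure also freezes movement inside unprotected cells. Glucose oxidase and catalase, supplied with bilirubin, slow off-switching about fivefold and protect the cells.

**Question 2. Does that apply to this movie?**

It does not, because her intensity is 6,000 times lower and she is measuring a whole network. In air, the off-rate in reciprocal seconds is about 0.10 times the intensity in W/cm², which extrapolates to 0.005 per second. Each exposure therefore darkens roughly 0.1% of the molecules. Fresh bilirubin at 1 µM binds at about 0.12 per second, so those molecules recover in around eight seconds, long before the next image. Removing oxygen would gain her almost nothing, while six hours without it could alter the spreading she wants to measure.

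**Question 3. How should she proceed?**

She should run an ordinary time-lapse experiment.

1. Keep the cells in their oxygenated medium with bilirubin, at 37 °C and with the usual humidity and carbon dioxide.
2. Keep the present illumination settings, and close the shutter between images.
3. Record several fields for six hours, leaving another field unilluminated until the end.
4. Subtract the background, outline the network with the same rule in every frame, and plot its area against time for each cell.
5. Confirm that the signal stays well above background and that the imaged cells finish as well spread and active as the unilluminated ones.

If these routine checks pass, she can read the curves as the time course of network spreading.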